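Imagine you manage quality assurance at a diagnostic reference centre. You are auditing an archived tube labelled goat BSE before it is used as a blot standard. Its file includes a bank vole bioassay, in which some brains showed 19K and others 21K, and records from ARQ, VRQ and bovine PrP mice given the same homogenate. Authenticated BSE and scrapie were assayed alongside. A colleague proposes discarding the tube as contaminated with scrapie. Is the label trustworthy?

Each vole builds new PrPSc from its own protein, so its blot reflects both host and inoculum. Genuine BSE can therefore give 21K in a sizeable share of voles, and your colleague has not demonstrated contamination. Nor would uniform bands in one mouse line tell you what to expect in another, even with matching PrP.

Turn to the mouse records. Leave out negatives lost before day 100, and take the share infected in each line. Weight it by the infected animals' average survival: multiply by 1.00 for less than 200 days, by 0.83, 0.67, 0.50 or 0.33 for the four following hundred-day intervals, and by 0.17 beyond those. You are looking for a dip in VRQ relative to both ARQ and bovine mice.

Next, examine the brains one by one. That dip, plus mostly diglycosylated 19K in bovine PrP mice, supports the label. Conflicting findings or feeble transmission throughout leave it unresolved.

Experience with this signature is narrow, so check it against your authenticated BSE. It is also untested on mixtures and cannot certify purity.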